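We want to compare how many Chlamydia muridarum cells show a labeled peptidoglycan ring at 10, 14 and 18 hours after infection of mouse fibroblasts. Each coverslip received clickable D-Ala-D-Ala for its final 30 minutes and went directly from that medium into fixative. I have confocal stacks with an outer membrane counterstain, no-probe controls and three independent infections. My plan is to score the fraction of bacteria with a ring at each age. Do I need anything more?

Go ahead and score the rings as you planned. Dipeptide labeling needs extra care when bacteria stay alive after the wash and persistent signal is taken to mean old, stable wall. Retained probe can keep relabeling them, and it takes a reversible synthesis block to uncover the loss. Your coverslips went straight from probe to fixative, so there was no chase in which that could happen. All the label entered during a known 30-minute window.

Identify bacteria in the counterstain channel first, so that unlabeled cells count in the denominator. Set the positivity threshold from the no-probe controls and keep it fixed across ages. Score blinded stacks in three dimensions, because a ring seen edge-on can resemble a bar or two dots. Apply one rule for excluding bacteria too crowded to resolve, and record how many you exclude.

Calculate a fraction for each age within each infection, and treat the three infections as your replicates. Report the result as the proportion of bacteria with a detectable ring after a 30-minute pulse.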